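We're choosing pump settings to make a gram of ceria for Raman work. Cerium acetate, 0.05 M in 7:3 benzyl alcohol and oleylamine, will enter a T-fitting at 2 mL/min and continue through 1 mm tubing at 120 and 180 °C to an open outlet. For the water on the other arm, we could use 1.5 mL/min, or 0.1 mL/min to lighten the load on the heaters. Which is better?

The smaller setting nearly eliminates an ingredient that will vaporize in the reactor. Before minimizing something like that, ask what work it does. Vapour generated in a tube displaces whatever lies ahead, which may be valuable when the contents are apt to leave deposits.

Your water supplies the vapour, and the ceria supplies the deposit. With no water, this mixture clogs the hot line. The minimum that prevents it isn't established, but at 0.1 mL/min you would be moving a long way toward that condition, and risking the gram to save a little heat.

Use 1.5 mL/min and treat the boiling as part of the method. The steam probably keeps the tube open by hurrying along organic droplets that stay liquid and go on reacting. For the same reason, don't try to calm it with back pressure. Keep the T at room temperature, allow 3 m at each temperature plus 3 m to cool, and anchor the outlet in a vented, shielded receiver in the hood. You should collect a gram of powder in a little over an hour.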